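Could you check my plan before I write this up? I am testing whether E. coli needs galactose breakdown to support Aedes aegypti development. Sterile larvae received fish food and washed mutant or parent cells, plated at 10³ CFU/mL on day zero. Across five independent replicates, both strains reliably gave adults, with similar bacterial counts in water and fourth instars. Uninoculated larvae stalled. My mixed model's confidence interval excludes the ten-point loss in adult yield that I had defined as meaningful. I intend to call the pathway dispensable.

Go ahead with that conclusion. A mutant can look misleadingly normal when larvae receive a heavy inoculum, around 10⁸ CFU/mL, probably because the added cells bring nutrients from their broth. Your wells started at 10³ CFU/mL, so the bacteria had to build their biomass from the fish food. They also grew and colonised normally, and your interval rules out the loss you care about. No further dose test is needed. Report the estimate and interval, and describe galactose breakdown as dispensable for adult yield at this dose on this diet.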